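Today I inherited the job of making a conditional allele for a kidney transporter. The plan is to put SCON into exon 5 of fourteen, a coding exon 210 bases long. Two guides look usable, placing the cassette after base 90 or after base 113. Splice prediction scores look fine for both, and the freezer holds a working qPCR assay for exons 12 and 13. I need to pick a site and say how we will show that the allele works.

The sites leave 120 and 97 bases of exon 5 behind the cassette. That matters because its strong donor, which Cre leaves in place, might splice to exon 6 and take this tail out. Losing 120 bases would bypass the cassette's stops in frame, possibly leaving a working transporter. I will take the 97-base option, once I have translated the skipped message and found an early stop.

The prediction scores don't reassure me, since they can miss this event. Some insertions behave well and others don't, with no known rate, so I must test ours. If it is affected, I expect partial skipping before Cre and nearly complete skipping afterwards.

Our freezer assay would count skipped RNA as intact. I will add one spanning the tail's junction with exon 6, run both on wild-type, unrecombined and recombined kidney, and calculate 100 × 2^(−ΔΔCt) against wild type. A shortfall at the new junction would point to skipping. I will also amplify from exon 4 to exons 6 and 7 and sequence even faint bands. Phenotyping will need wild-type and Cre-negative controls, plus a blot if we have an antibody.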